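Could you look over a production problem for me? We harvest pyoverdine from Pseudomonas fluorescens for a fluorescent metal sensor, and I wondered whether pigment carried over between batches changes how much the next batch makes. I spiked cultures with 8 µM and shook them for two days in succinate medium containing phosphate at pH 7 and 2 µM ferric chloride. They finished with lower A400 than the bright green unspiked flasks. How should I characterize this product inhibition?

First establish whether the product inhibits anything. Your green controls are probably short of iron, and the spike makes iron accessible. That relief can lower output enough to conceal stimulation.

Repeat the comparison with two iron sources. Put 0, 1 or 8 µM pyoverdine into iron-free medium in acid-washed glassware. Only afterward add iron, so binding can precede precipitation. Give half the flasks your usual salt and half 2 µM ferrous sulfate, from a 1 mM stock dissolved and filtered just before use. Despite aeration, this can repress untreated cells for two days, and no synthetic chelator is required.

Inoculate lightly and harvest as before. Divide supernatant A400 (1 cm path) by 0.019, then subtract the spike to obtain µM synthesized. A fall against the ferric control with a rise against the ferrous control means the baseline determined your result.

Support for this comes from a single P. putida strain, so verify that your unspiked ferrous flasks grow with little pigment, and titrate iron if necessary. Ferric chloride may still suit your harvests, where iron limitation is useful.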